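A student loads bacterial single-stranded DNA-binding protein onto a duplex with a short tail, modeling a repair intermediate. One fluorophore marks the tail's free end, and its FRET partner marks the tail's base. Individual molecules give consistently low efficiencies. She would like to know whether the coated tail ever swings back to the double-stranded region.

1. Do her data exclude swinging back?

They do not. The end could approach a duplex site distant from the acceptor, and FRET drops sharply with distance.

2. What should she change?

She should retain the end donor and compare acceptors at the base and approximately four and eight pairs into the duplex, examining individual traces against each construct's baseline under matched conditions.

3. Why might such small shifts help?

Four or five pairs move a dye about 1.5 nm and nearly around to the other side, potentially exposing much larger excursions.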